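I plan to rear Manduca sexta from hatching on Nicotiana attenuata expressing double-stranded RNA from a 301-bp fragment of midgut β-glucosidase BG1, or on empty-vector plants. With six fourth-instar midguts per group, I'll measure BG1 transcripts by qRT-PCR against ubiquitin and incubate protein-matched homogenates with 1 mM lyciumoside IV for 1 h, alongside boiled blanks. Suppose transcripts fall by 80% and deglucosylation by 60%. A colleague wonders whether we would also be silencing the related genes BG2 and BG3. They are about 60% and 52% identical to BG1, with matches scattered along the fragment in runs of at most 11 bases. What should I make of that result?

Let's start with what would have to happen for BG2 or BG3 to be silenced. Dicer cuts our double-stranded RNA into guides of about 21 bases, and efficient cleavage needs near-continuous pairing along most of a guide. With runs of at most 11 bases, every guide meets mismatches in both relatives. Short seed matches can cause weak repression, but to explain our result, that would have to remove much of the midgut's activity against lyciumoside IV. That is unlikely with these sequences.

Next, what else differs between our groups? Both eat transformed plants, we match protein, and boiled blanks account for nonenzymatic breakdown and any product already present. Boiling also kills plant glucosidases, though, so the blanks won't subtract activity carried in with the food. That contribution should be similar on both diets, and a shared background would shrink the percentage drop. To create a 60% fall, leaf enzymes would have to dominate the assay and differ greatly between groups, which we have no reason to expect. Rinsing out the gut contents keeps this small.

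We also assume that ubiquitin cancels in the transcript ratio. Could silenced larvae be in a different physiological state? Possibly, but faking an 80% fall would take a fivefold rise in ubiquitin, which is implausible in feeding larvae of the same instar. The enzyme assay also falls without relying on that reference.

So we can take the result at face value: the plants silence BG1, and BG1 accounts for a substantial share, probably most, of the lyciumoside IV deglucosylation in these homogenates. The remaining 40% fits with residual BG1 protein plus other glucosidases, so the two percentages needn't match. Running BG2 and BG3 primers on the same cDNA would be a cheap way to satisfy your colleague, and we should expect both to be essentially unchanged.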